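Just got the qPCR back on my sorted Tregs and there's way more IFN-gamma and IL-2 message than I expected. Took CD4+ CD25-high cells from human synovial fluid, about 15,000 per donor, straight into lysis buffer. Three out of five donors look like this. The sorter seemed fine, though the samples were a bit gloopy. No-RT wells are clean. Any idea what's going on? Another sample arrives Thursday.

Most likely you sorted activated effector T cells too, since they are also CD25-high in inflamed joints. Gloopy fluid could add doublets, while cytokine-producing Tregs are less likely given the IL-2.

For Thursday:

1. Treat the fluid with hyaluronidase (about 10 U/mL, 30 minutes, 37°C), adding DNase if stringy, then dilute, separate and filter.
2. Sort live CD3+ CD4+ CD25-high CD127-low singlets in purity mode, collecting conventional T cells for comparison.
3. Sort a few into buffer to check purity, and stain spare cells for FOXP3 and Helios, since effectors can lose CD127 too.

Meanwhile, run FOXP3 on leftover cDNA. Lower levels in those three donors would support contamination. If cytokines persist after cleaner sorting, costain FOXP3 and IFN-gamma after four hours of PMA, ionomycin and brefeldin A.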